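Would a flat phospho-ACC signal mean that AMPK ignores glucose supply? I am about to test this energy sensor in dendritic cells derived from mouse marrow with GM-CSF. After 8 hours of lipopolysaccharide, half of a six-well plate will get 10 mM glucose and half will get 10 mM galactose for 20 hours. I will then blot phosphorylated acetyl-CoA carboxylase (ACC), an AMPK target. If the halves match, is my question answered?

Galactose does not activate AMPK in dendritic cells prepared this way, whereas simply lowering glucose does. The growth regulator mTORC1 likewise stays on in galactose and shuts down in low glucose. Matching halves would therefore hide a real response.

Wash the activated cells into glucose-free medium with dialysed serum, supplemented with 10, 2, 0.5 or 0 mM glucose as the only sugar. After 20 hours, check survival and blot phospho-ACC. Galactose is useful for slowing glycolysis while mTORC1 remains active, but for your question, fill the plate with the glucose dilutions.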